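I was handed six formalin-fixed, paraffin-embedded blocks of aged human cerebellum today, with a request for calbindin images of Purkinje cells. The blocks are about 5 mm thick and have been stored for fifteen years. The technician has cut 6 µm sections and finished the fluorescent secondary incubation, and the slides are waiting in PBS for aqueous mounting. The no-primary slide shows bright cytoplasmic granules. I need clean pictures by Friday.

Such granules appear because aging cells accumulate fluorescent lipofuscin, which copper sulfate quenches. Timing becomes a concern in thick blocks headed for solvent clearing, where copper belongs before antibodies because later treatment suppresses labeling too, although labs' findings vary.

My stained material is 6 µm sections going into aqueous mountant, so the usual treatment after staining applies and should cost only modest signal. I'll quench one stained slide and the control, compare them before and after at the same exposure, and, provided calbindin remains distinct, treat, rinse, and mount the rest.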